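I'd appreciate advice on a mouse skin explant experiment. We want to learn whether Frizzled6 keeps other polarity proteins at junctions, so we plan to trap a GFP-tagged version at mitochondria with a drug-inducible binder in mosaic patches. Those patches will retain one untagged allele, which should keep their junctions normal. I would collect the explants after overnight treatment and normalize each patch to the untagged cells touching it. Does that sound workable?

Most people would start with that overnight comparison, but it could miss an early response and use affected controls. Trapping fly Dishevelled releases Prickle despite untagged protein, including in distal neighbors. Abrupt removal may loosen interlocked complexes, or release may need the induction heat as well. Nulls lack this release, and it subsides within an hour after cleavage. Test your skin by trapping rapidly and fixing immediately and an hour later. Stain several partners within patches and along each side, with uninduced, drug-only and binder-without-target explants. Count the allele as protective only if partners stay, and normalize beyond any spread.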